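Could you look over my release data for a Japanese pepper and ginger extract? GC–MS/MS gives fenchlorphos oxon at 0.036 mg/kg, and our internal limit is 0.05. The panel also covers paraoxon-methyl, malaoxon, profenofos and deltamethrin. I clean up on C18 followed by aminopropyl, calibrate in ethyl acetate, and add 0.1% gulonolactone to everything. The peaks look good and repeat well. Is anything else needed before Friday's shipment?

What catches my eye is that gulonolactone meets herbal matrix only in your sample vials. That combination may suppress fenchlorphos oxon and paraoxon-methyl to around half their solvent response, even with good peaks. Your 0.036 could be about 0.07 mg/kg, so hold the shipment. This behavior is not established across products, and you need to test yours.

First, make equivalent solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at 0.025, 0.05 and 0.10 mg/kg. Run each in triplicate with and without the protectant, subtracting unspiked responses.

Then look for C/A of 70–120%, with RSD no greater than 20%. If B/A is low only with gulonolactone, give the affected oxons a separate injection without it. If it is low both ways, use matrix-matched standards or standard addition. Change the preparation only if C/B is low.

Finally, verify your choice with an independent spike at 0.05 mg/kg and requantify. Do not drop the protectant across the panel, since profenofos and deltamethrin may benefit, and do not extend my provisional doubling to malaoxon.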